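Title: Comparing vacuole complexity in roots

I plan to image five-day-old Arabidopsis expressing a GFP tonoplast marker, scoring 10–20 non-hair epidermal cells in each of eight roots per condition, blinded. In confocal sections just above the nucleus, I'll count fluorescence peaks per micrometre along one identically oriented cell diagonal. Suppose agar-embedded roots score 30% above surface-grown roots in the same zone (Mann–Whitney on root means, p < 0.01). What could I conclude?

My index counts how often a line meets resolvable tonoplast per unit length, so I need to ask what could raise it by 30% without a change in vacuole organisation.

I wonder first about the diagonal. Vacuoles are unevenly arranged, and the two diagonals of a single cell could give quite different counts. But they are mirror images about the cell's long axis, so both span the same distance from end to end and side to side. Any consistent difference between rootward and shootward ends is sampled by both. To create my result, the vacuoles would need a strong, consistent handedness that also changed with embedding. That seems unlikely, and ordinary asymmetry just adds scatter, which averaging 10–20 cells per root reduces. Using one fixed orientation and a nuclear landmark is reasonable.

I also wonder about the denominator, since a shorter cell with the same number of crossings scores higher. The diagonals would have to be about 23% shorter in embedded roots to explain everything. Comparing the same cell type in the same zone limits this, particularly in the meristem, although length changes quickly in the elongation zone. I have no particular reason to expect so large a shift, and I will already have the lengths and raw counts to report alongside the index.

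The test treats roots as the independent units, so the many cells aren't inflating its significance.

I would conclude that agar-embedded roots have about 30% more tonoplast crossings per micrometre in these cells at this plane, consistent with more subdivided or folded vacuoles. I couldn't say that there are more separate vacuoles, because one connected, convoluted vacuole can cross a section many times. Nor would I yet know whether mechanical contact, aeration or another feature of embedding is responsible.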